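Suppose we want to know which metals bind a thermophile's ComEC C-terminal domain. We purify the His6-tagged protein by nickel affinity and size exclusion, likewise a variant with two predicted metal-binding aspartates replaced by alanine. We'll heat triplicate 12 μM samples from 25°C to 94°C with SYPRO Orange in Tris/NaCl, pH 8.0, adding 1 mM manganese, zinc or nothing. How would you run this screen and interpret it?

The His6 tag can bind metals, particularly zinc, so it could contribute to a shift. However, a ligand raises the melting temperature only by binding the folded state better than the unfolded state. A flexible terminal tag binds both about equally, and 12 μM tag cannot appreciably deplete 1 mM metal. The variant also carries the same tag, so tag binding is unlikely to explain stabilisation that disappears when two aspartates are removed.

Nonspecific zinc effects cancel less reliably. At 1 mM and pH 8, zinc can form hydroxide precipitates, bind exposed residues in unfolded protein and promote aggregation. These effects can outweigh a specific shift of a few degrees and may differ between proteins of different stability. They usually appear as high starting fluorescence, a distorted curve or a lower melting temperature, which would make the zinc result uninformative.

The two proteins may also melt at different pH values, because Tris falls roughly one pH unit over 40°C. A 5°C difference between them corresponds to only about 0.1 unit, however, which is unlikely to create a substantial metal-specific contrast.

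The screen is sound as a first pass. Run both proteins on one plate at about 1°C per minute, with fresh metal solutions and protein-free dye blanks, and confirm that each has a clear transition below 94°C. Calculate each metal's shift against that protein's own no-metal baseline, since the substitutions may themselves alter stability. A reproducible rise of several degrees in the wild type that is lost in a folded variant supports binding at the predicted site. Equal shifts point to binding elsewhere, while no shift does not exclude binding, since the site could already be occupied. Titrate any hit, and retest zinc at roughly 25–100 μM if its curves are poor. The result identifies metals that can bind, without establishing which one is used in the cell.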